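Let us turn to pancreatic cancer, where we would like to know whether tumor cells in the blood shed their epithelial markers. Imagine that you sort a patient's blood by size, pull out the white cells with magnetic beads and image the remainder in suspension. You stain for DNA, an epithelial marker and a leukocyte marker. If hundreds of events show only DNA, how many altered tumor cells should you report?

You cannot report any on that evidence, because a DNA dye stains a nucleus whether or not there is a cell around it. In healthy and melanoma blood enriched by chip-based size sorting and leukocyte depletion, bare nuclei are the largest nucleated background class, at about half. Their share in pancreatic cancer is unsettled, so carry over the suspicion and measure the proportion yourself.

Give them a stain of their own. Among DNA-positive, tumor-marker-negative events, score as bare nuclei those that bind concanavalin A and lack CD45/CD16, glycophorin A and CD41. Those other stains identify leukocytes, erythroblasts and megakaryocytes, respectively.

To set this up on your equipment, process healthy blood and look at about a hundred marker-negative events in brightfield and DNA images. If your system behaves like that chip, many will have no cytoplasm, and you then confirm that concanavalin A picks them out. In each patient sample, put that class in its own column and take only the remaining intact, unassigned cells forward for tests of tumor identity.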